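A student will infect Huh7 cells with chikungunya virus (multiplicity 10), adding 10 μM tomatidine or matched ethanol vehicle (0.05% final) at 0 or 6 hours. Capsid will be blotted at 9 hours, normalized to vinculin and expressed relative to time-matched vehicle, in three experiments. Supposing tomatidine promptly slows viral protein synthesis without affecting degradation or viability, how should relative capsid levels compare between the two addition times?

I start with what the blot measures, which is all the capsid accumulated by 9 hours. Tomatidine added at 0 hours acts throughout that accumulation, whereas addition at 6 hours affects only the last three hours. With degradation unchanged, capsid already made is still there to be counted.

Could ethanol shift the baseline? At 0.05%, it is roughly 9 mM, a dose that cultured hepatoma cells generally tolerate with little effect. Each treated sample is also divided by a vehicle sample exposed for the same time, so an ordinary solvent effect cancels. To reverse the comparison, ethanol would have to interact strongly with tomatidine in a timing-dependent way, and I see no reason to expect that.

I also wonder whether so little capsid exists at 6 hours that both treatments would look alike. Structural protein synthesis does accelerate as subgenomic RNA builds up, so much of the final signal may be made late. At a multiplicity of 10, however, infection is fairly synchronous and capsid production should be well under way by 6 hours. Late synthesis could narrow the gap, but would not reverse it. Early treatment may also reduce production of the replicase, and hence of template RNA, which would widen the gap.

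For a rough illustration, if 30% of the final capsid is present at 6 hours and tomatidine cuts synthesis to 40% of normal, late addition gives 0.30 + 0.70 × 0.40, or about 0.58 of vehicle. Addition at the start gives about 0.40, or less if replication also suffers.

I therefore expect both values to fall below vehicle, with relative capsid lower after addition at 0 hours and closer to vehicle after addition at 6 hours. The weaker late effect follows from capsid made before treatment and would not by itself imply that tomatidine targets entry or another early step.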